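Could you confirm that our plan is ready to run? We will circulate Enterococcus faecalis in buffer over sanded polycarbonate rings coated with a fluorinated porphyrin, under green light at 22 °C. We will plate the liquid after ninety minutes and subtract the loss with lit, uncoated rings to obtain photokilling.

Not quite. Your only baseline is an intervention in itself, and a comparator that pushes the way the treatment does conceals its effect. Some conditional knockout mice illustrate this: the supposedly harmless inserted DNA already disables the gene in controls, so deleting it seems to do nothing.

Your sanded rings may take cells out of suspension, making photokilling look too weak. With E. coli on rough acrylic, a hydrophobic fluorinated coating can almost abolish such loss, probably by reducing adhesion. Subtraction then removes a background that the coated reactor lacks.

For your materials this is only a suspicion, so run both kinds of ring lit and dark, in triplicate. Take the lit-minus-dark log reduction for coated rings, and subtract the corresponding difference for bare ones.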